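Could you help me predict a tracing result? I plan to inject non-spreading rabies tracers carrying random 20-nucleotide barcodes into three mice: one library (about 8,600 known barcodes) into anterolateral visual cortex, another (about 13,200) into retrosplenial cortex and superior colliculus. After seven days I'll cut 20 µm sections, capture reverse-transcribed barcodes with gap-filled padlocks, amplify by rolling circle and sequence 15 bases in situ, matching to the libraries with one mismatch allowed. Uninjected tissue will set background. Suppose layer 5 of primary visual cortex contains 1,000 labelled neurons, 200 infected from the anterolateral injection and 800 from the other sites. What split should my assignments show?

If I imagine getting the wrong split despite clean uninjected tissue, I have to look at errors involving real barcodes, since that control contains none. My first suspect is the shortened read: could 15 bases with one mismatch place a neuron in the wrong library?

There are about 1.07 billion possible 15-base sequences, and each barcode accepts 46 of them, itself plus 45 single substitutions. An unrelated read therefore matches the larger library with a probability of roughly 0.06%, and the smaller with roughly 0.04%. That means only about five pairs of barcodes should lie within one mismatch across the libraries, and less than one neuron in 1,000 should be affected. Biased base composition would raise this, but it would take tens of misassigned neurons to matter. Comparing the two truncated lists beforehand would identify any ambiguous entries. Several neurons sharing a barcode is harmless here, because I only need the library of origin.

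My second suspect is unequal recovery. A neuron drops out if its barcode is missing from the reference list, yields too few amplicons or is read with two errors. Equal losses preserve the ratio, and moving 20% to 25% would require anterolateral neurons to be recovered about a third more efficiently than the rest. With the same tracer type, survival time and chemistry, and cells in the same layer, I see no particular reason for that. A much less complete catalogue for one library could do it, but would leave many good-quality reads unmatched.

I would expect about 20% anterolateral and 80% retrosplenial or collicular, or 200 and 800 with complete recovery. Actual counts will be lower in proportion, with some cells unassigned and very few misassigned. The larger group cannot be divided between retrosplenial cortex and superior colliculus, because those sites received the same library.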